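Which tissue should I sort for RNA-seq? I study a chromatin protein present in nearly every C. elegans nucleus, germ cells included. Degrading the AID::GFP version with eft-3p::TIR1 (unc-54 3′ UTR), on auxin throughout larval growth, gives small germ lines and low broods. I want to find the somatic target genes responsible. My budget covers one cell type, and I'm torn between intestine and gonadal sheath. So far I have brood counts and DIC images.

The usual approach is to treat eft-3p as soma-only and pick the likeliest somatic tissue, but that driver can strongly deplete a target in germ cells too. Germline loss could explain your entire phenotype, and you would spend your budget on the wrong cells. This has been shown for one protein under long exposure, and other labs' experience is mixed, so test your strain before sorting.

1. **Measure the protein in germ cells.** This matters most. Use your actual dose, duration and stage. Find the gonad's middle plane with an independent germline marker, and average GFP across about three distal regions.

2. **Calculate what remains.** Use (test − background)/(reference − background). Take background from worms with driver and marker but no tagged protein. Take the reference from tagged worms without TIR1.

3. **Image each driver without auxin.** Both eft-3p::TIR1 and sun-1p::TIR1 can partly degrade targets untreated, so siblings on plain plates may not represent full abundance.

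4. **Deplete only in the germ line.** If sun-1p::TIR1 reproduces the defect, the protein has a germline role. If it depletes at least as deeply as eft-3p and the animals are normal, germline loss alone is insufficient.

5. **Deplete in each candidate tissue.** Use ges-1p::TIR1 for intestine and lim-7p::TIR1 for sheath, repeating the germ cell measurement for both. Inspect nearby somatic cells too, since these drivers may reach beyond their intended tissue.

6. **Get independent support.** Compare germline-restricted RNAi with whole-animal RNAi.

Sort the somatic tissue whose depletion gives small germ lines while germline protein stays intact. If only sun-1p reproduces the defect, sequence dissected gonads instead. If both routes have effects, a somatic dataset will explain only part of the phenotype. If neither does, several tissues may contribute, and I would postpone sequencing.

For now, your data show that depletion impairs fertility, with the site of action unresolved.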